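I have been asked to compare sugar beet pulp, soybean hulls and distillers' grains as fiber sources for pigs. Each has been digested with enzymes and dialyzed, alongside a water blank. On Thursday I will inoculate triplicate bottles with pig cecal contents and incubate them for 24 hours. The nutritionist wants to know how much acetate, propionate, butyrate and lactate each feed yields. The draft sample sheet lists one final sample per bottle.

That sheet needs a time-zero sample from every bottle. Acids from the feed or its digestion may survive dialysis, and the blank contains no feed, so subtracting it would credit those acids to the microbes. If lactate ended at 6 mM against a steady blank of 1 mM, I would claim a gain of 5 mM. Had that bottle started at 9 mM, it would really have lost 3 mM.

I will sample immediately after inoculation, spin the samples promptly and freeze the supernatants. For each acid and bottle, I will calculate ΔC = C(t) − C(0), then subtract the blanks' mean ΔC. My table will show starting concentrations and replicate uncertainty beside these effects. They represent production minus consumption, so I will add draws at 5, 10 and 16 hours to catch passing peaks.

Evidence on how much acid survives dialysis is thin, and I cannot assume these three feeds behave alike. Endpoint subtraction will do only if their measured starting differences from the blank prove negligible beside the effects we care about.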